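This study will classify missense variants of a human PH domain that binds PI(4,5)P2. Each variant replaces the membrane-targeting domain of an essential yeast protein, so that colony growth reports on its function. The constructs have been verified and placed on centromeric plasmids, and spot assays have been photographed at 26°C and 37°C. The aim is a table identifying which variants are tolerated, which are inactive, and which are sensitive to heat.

No variant will be classified from the existing photographs alone. Warming raises PI(4,5)P2 in yeast and may compensate for weak binding, so growth at 37°C can conceal failure at 35°C.

All variants, including those that appear healthy, will be spotted alongside the unmutated fusion at 26, 30, 35, and 37°C. Incubator temperatures will be measured, and growth will be scored after two days.

A variant will be called temperature-sensitive if it grows at 26°C and fails at any warmer temperature where the control grows. Recovery at 37°C will prompt a repeat and, if reproduced, will be reported as part of the phenotype. Variants that fail throughout will be called inactive. Those matching the control throughout will be called tolerated at the four temperatures tested. The table will show all four scores, which apply only to this construct.

Reversing variants will also receive an Mss4 overexpression plasmid, to raise PI(4,5)P2, or empty vector. Rescue at their worst temperature would support lipid compensation without proving it. Because evidence for reversal is limited, we assume no particular frequency.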